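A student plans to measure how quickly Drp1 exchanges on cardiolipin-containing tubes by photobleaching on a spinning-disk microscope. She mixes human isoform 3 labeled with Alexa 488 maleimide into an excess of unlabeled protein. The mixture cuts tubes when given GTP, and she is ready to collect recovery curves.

**Does cutting validate her probe?**

No. Unlabeled Drp1 can do all the cutting, and this labeling can essentially eliminate lipid-stimulated GTPase activity.

**What should she measure first?**

She should test the probe alone, beside wild type, for tube binding and GTP hydrolysis. It fails if the rate with cardiolipin liposomes divided by the rate without is near one.

**What could replace it?**

C-terminal mEGFP-tagged Drp1, mixed 1:1 with unlabeled protein, is one option. GFP impairs Drp1 at either end and labs' findings conflict, so she must check that fusion too.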